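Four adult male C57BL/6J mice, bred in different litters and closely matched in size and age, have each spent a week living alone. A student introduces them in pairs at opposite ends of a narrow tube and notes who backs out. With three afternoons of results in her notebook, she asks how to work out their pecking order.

The customary answer is to keep testing and sort by victories, but that presumes an order already exists.

Consider how the notebook fills. Four mice make six pairs, giving 64 possible outcomes per round robin. Of these, 24 form a perfect ladder, so chance alone yields a tidy hierarchy three times in eight. Only persistence is informative, and a few seconds of pushing seems too little to create it between strangers within a week.

She should therefore supply territorial experience. Ownership affects an encounter, so each mouse must visit every other's cage, making n(n−1), or twelve, sessions. Each lasts 30 to 60 minutes under dim red light. She should time fleeing, avoidance, curling up and upright fending. Encounters vary in intensity, so she divides each animal's defensive time by both animals' sum. High fractions forecast low rank, which attacks and small weight differences fail to do.

At least seven days of tube testing follow, with two oppositely ordered round robins daily. Laboratories disagree on this effect, so she should look for above-chance repetition and four identical successive rankings herself.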